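When does "no response" mean only "not enough"?

An antibody identifies one variant of the receptor CD16A on donors' natural killer cells. Engineered cells with that variant may stain so faintly that they are assigned the other one, probably because they carry fewer receptors.

A guidance protein, printed in stripes, repels some embryonic neurons while others seem to ignore it. Those others accumulate on fivefold stronger stripes. Both tests were set for an easy responder, and both turn a difference of degree into one of kind.

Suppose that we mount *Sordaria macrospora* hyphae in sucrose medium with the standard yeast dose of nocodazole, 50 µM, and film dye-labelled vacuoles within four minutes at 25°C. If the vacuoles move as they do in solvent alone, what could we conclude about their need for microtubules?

This test, too, was set on another target, so falling short of a threshold would look like true indifference. Our bundles could be the faint cells or the undeflected neurons, and vacuoles moving on them would be mislabelled microtubule-independent. As with the stripes, we can raise the input.

In the related *Podospora anserina*, bundles can persist at 175 µM and require about 350 µM for prompt loss. The cause is unknown and results between labs are mixed, so for *Sordaria* this is a suspicion. Check before concluding anything:

1. Prepare 33 mM nocodazole in DMSO.
2. Mount fluorescent-tubulin hyphae in roughly twofold steps from 30 to 350 µM, matching solvent in controls and watching for crystals.
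3. Film vacuoles at the lowest dose that clears bundles within four minutes.
4. If movement stops, test washout, which should restore it unless the cells are damaged.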